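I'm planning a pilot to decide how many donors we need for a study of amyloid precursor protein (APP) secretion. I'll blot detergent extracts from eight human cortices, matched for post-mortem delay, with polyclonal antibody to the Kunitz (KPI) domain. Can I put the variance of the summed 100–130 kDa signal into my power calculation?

Uneven post-mortem decay would be most people's concern, but you have matched the delays.

Look instead at defining the outcome by migration, since related molecules that move together become one number. Short enzyme-extended chains, for example, can leave an ion-exchange column with their starting material because neutral and charged additions offset each other.

Your sum can include full-length APP and an unidentified band near 100 kDa. It would overstate secreted protein, and its variance could suggest too many donors or too few.

Co-probe the pilot with cleavage-specific anti-sAPPα. Measure only the KPI band aligned with the upper sAPPα band, excluding the 100 kDa band, which neither sAPPα nor sAPPβ antibodies detect. That gives you a variance for pooled APP-KPI, cleaved or not. To size a study of secretion, use the variance of the upper band from each cleavage-specific antibody.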